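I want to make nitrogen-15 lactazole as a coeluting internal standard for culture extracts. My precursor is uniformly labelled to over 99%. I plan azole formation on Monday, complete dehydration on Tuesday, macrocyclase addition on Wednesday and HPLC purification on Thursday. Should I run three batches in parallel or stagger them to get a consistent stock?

The usual worry is unlabelled material contaminating the standard, but your enrichment makes that negligible.

Before counting batches, notice that Tuesday takes one step as far as it can go. Drive beyond what the product requires tends to recruit side reactions. Analysts who measure fluorine as gallium fluoride see this when they overheat the furnace: calcium starts to depress the reading, probably by capturing fluorine.

For you, the extra heat is a day of dehydration with no ring closure to compete. Parallel or staggered, the batches would consistently turn expensive precursor into the wrong compound, and the label's mass shift could make that harder to spot.

Monday's azoles won't stop the dehydratase from converting all five free serines. You'll get mostly Dha4-lactazole, 18 Da below your labelled target. Don't just merge Tuesday with Wednesday, because that gives a product 18 Da above it. Put all enzymes in on Monday at 1–2 µM each, with 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, overnight at 25 °C. Check one pilot for the labelled mass, its ±18 Da neighbours and coelution with authentic lactazole, then run your three batches together.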